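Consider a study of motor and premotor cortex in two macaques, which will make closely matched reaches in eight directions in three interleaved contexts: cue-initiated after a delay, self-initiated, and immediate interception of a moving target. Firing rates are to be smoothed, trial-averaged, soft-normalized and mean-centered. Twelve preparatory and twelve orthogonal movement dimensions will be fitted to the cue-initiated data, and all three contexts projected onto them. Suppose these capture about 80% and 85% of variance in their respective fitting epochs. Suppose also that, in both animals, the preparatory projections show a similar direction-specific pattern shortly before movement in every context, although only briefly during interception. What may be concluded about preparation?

If your conclusion proved wrong despite good fits and agreement between animals, the likeliest culprit would be movement activity leaking into the preparatory dimensions. Orthogonality is imposed on the axes, and the movement dimensions leave about 15% of the variance unexplained. Because the reaches are matched, that remainder could look alike in every context, and smoothing could carry it back before movement onset.

To explain your result, though, the leak would have to be comparable in size to the preparatory signal and reproduce the arrangement of directions seen during the delay. It should also grow as movement activity grows. A pattern that resembles delay activity and appears before the movement projection develops is hard to produce that way. Typical smoothing shifts things by a few tens of milliseconds and acts on both projections, so it blurs the duration without readily creating that order. Plotting the two time courses together will show this directly.

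The other possibility is that you have found the same pattern because you only looked in dimensions fitted to one context. However, the projection does not force the other contexts to occupy those dimensions, still less to order the directions in the same way, and mean-centering removes the shared timing signal that might give a trivial match. Those contexts are therefore a real test. They could contain additional activity outside your subspace, but that would not undo the shared component.

You can reasonably conclude that a similar direction-specific preparatory state precedes these reaches whether they are cued, self-initiated or made immediately to a moving target. Preparation is thus not merely a product of an imposed delay, and it can be very brief, as in interception. This supports a conserved preparatory stage with flexible timing. Showing that the stage is necessary for movement would require perturbing it.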